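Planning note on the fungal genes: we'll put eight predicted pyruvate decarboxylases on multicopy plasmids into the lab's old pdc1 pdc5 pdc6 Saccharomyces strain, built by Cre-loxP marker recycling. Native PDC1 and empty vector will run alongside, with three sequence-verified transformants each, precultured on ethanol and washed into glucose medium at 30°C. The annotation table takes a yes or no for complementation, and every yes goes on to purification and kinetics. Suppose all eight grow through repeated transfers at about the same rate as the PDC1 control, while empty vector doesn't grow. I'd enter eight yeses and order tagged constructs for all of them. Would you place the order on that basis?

The issue is whether anything besides the inserted genes could allow growth on glucose. A strain lacking all three decarboxylases struggles to reoxidize glycolytic NADH and loses its usual route to cytosolic acetyl-CoA. Ethanol carried over from preculture might support a little growth, but washing and repeated transfers remove it, and the empty vector received the same treatment.

An old stock could contain suppressors, such as MTH1 changes that restrain glucose uptake. However, a suppressor already in the stock should also rescue the empty vector. New ones would have to arise across three transformants for each gene while sparing the negative control, and they would not be expected to match PDC1 growth. Restoration of a native gene is also implausible, since loxP deletions do not simply revert and the candidate plasmids supply no native PDC1 coding sequence. Sequence verification makes a plasmid mix-up unlikely.

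Empty vector does differ from the other plasmids in making no extra protein, but an expression burden is a poor explanation for rescue to the positive control's rate. Nor is the uniformity suspicious. These genes were selected as likely decarboxylases, and multicopy expression can provide enough activity that something else limits growth. Enzymes with quite different kinetics, including some that prefer other 2-oxo acids, could therefore grow alike. That would undermine a ranking, but the table records only complementation, and the purified enzymes will supply the kinetic comparison.

On the stated results, it is very likely that all eight provide pyruvate decarboxylase activity in yeast. Enter eight yeses and place the order.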